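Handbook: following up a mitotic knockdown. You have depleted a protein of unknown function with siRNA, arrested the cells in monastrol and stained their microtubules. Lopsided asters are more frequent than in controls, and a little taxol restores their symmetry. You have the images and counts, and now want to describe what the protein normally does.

A quick verdict of "growth inhibitor" could be backwards, because losing an assembly promoter can also give taxol-reversible asymmetry.

1. Record involvement in spindle microtubule dynamics, leaving direction open, since rescue fits either role.
2. Ice control and depleted cells for an hour, rewarm, and measure prometaphase spindle volume over time. Slower recovery suggests an assembly promoter. Include time zero, because surviving microtubules give a head start.
3. Incubate 1 µM purified protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, following absorbance at 340 nm. Buffer and BSA controls should stay unassembled, so raise the tubulin when testing inhibition. Confirm filaments microscopically, because aggregates also scatter light.
4. To test stabilisation, polymerise 12 µM tubulin for an hour with 0–5 µM protein and no taxol. Chill for 30 minutes, centrifuge cold and compare pelleted fractions.
5. Assign a role when cells and biochemistry agree. Speed claims require mitotic EB3 tracking, because bulk assays mix several processes.

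Evidence for this caution is limited and varies between laboratories, so check it in your cells with these steps.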